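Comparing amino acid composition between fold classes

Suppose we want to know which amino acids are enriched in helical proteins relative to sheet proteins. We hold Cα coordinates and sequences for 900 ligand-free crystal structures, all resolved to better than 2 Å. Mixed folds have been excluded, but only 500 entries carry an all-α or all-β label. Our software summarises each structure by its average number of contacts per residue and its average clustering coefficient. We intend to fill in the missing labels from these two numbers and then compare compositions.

The comparison depends on the labels, since misassigned proteins blend the groups and tend to shrink real differences. The labels, in turn, depend chiefly on the distance that defines a contact.

At the conventional 7–8.5 Å, the classes overlap heavily. It is tempting to decide that averaging has discarded the necessary information, yet the same two numbers distinguish the classes near 5.5 Å. The likely reason is that residues two and three positions apart in a helix close triangles at this distance, whereas sheets form few. A longer reach gives triangles to both. The useful interval is narrow: it opens below about 6 Å, and at 5.0 Å clustering nearly vanishes and the classes exchange places.

Assign the labels as follows.

1. Reserve whole families from the labelled set for testing. Keep hundreds of proteins in the analysis, as a few dozen can conceal overlap.
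2. Construct Cα networks at 0.1 Å intervals from 5.0 to 6.0 Å, then at 0.5 Å intervals to 8.5 Å. Include links between sequence neighbours.
3. For a protein with N residues and E links, compute k = 2E/N. Obtain C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t counts the links among them.
4. Fit a logistic regression of class on k and C at every cutoff, and select the cutoff from the training data alone.
5. Measure all-α and all-β accuracy separately on the reserved families, and state the span of cutoffs that succeeds. Any overlap is evidence only about the distances examined.
6. Label the remaining 400 structures and calculate the compositions.

As a check, repeat the composition comparison using only the original labels. Do not extend this classifier to α+β or α/β proteins, which overlap both groups.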